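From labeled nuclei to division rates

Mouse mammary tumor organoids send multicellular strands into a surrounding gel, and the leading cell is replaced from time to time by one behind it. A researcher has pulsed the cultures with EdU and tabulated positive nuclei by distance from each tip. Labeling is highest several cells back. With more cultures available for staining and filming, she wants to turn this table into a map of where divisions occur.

Suppose that cells pass through the cycle at a steady local flux J(x), where x is distance from the tip. If they stay put, each phase count equals flux times duration:

S(x) = J(x)Tₛ and G2(x) = J(x)T₂.

With uniform durations, G2/S = T₂/Tₛ everywhere.

Now let G2 cells move tipward at speed v. A cell of G2 age a found at x left S at x + va. Ignoring random motion, divisions at x therefore reflect replication at x + vT₂, and arrivals accumulate at the tip. A shift of just one cell length can let leaders divide most while labeling least.

She should therefore count G2 cells (cytoplasmic cyclin B1 without phospho-histone H3) and look for G2/S rising tipward. Two-color FUCCI reports the sum of these phases, which can stay flat. To test the age dependence, she should fix directly after EdU pulses of 15 to 120 minutes and ask whether older, unlabeled G2 cells lie farthest forward.

The division map itself should come from raw phospho-histone H3 fractions. Laboratories disagree on how general the drift is, so she should verify that map by filming divisions per cell-hour.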